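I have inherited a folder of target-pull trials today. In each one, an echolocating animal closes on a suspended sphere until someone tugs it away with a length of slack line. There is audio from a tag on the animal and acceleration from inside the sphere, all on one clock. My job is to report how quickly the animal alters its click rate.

What could the animal actually hear? At first the tug only takes up slack and rotates the sphere, shaking the sensor while leaving the echo almost untouched. Counting from there could add roughly 100 ms, as much as the latency itself.

So I need an echogram, with each click's echo envelope drawn as a column of range against time. I'll keep trials where the target traces a crisp V and put zero at its apex, where falling range turns to rising. Acceleration goes in my table as the measure of pull strength.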